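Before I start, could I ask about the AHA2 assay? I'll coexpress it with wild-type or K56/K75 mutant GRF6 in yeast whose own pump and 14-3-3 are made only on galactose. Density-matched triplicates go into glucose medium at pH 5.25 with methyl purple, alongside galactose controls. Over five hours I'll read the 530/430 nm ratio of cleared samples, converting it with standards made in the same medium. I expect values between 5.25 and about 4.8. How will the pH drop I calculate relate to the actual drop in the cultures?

It should match closely. Methyl purple changes colour between about pH 5.4 and 4.8, which covers your range, clearing removes cell scatter, and standards in the same medium account for its effects on the dye.

Could the dye fade over five hours and mimic a pH change? Its pH-sensitive component is methyl red, an azo dye that yeast can slowly reduce. But 530 and 430 nm mainly report the acid and base forms of that same molecule. They equilibrate rapidly, so losing some dye lowers both readings proportionally, and the cleavage products absorb little visible light. The ratio would shift appreciably only if so much disappeared that background absorbance became a large share of the signal. I wouldn't expect that in a few hours of aerated culture, and it would be obvious in your raw readings. Meanwhile, a 0.45 unit drop changes the acid-to-base ratio nearly threefold.

Your calculated drop should therefore be a good measure of the real one, for both wild-type and mutant GRF6.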